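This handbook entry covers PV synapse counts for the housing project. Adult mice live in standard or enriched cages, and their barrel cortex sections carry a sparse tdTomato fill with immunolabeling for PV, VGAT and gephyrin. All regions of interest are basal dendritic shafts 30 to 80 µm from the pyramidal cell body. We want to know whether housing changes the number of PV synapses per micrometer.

Requiring gephyrin distorts comparisons between soma and dendrites, because it goes undetected much more often at somatic PV synapses. Every region here is dendritic, so that imbalance does not enter the result. Use the usual gephyrin scoring.

1. Code the files before tracing, so that knowledge of housing cannot influence which shafts are chosen.
2. Set punctum size and brightness thresholds against background by the same rule in both groups, so that their counts are comparable.
3. Count PV boutons that contain VGAT and appose gephyrin in the filled shaft in 3D. Touch alone would admit boutons that are merely passing by.
4. Repeat with the gephyrin channel displaced and subtract that count, since crowded tissue produces coincidental matches.
5. Divide by traced length and summarize by mouse, because segments from one animal are not independent.
6. Vary the thresholds to confirm that the housing comparison does not depend on one setting.
7. Report the result as gephyrin-positive dendritic PV synapse density. Expect a modest undercount of about a tenth, which is acceptable for this purpose.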